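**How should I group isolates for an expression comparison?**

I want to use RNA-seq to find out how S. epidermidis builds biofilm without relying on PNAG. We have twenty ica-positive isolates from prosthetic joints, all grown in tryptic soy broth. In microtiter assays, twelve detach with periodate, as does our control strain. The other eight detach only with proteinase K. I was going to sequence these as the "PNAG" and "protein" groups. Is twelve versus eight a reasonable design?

**Best answer**

Verify the groups before paying for sequencing, because your eight may include isolates that need both protein and PNAG. Periodate can leave PNAG-dependent biofilm attached, probably because it opens sugar rings while leaving the backbone connected. It can do this while removing a control strain perfectly well. It is also nonspecific, so retype all twenty.

1. Grow biofilms under your intended RNA-seq conditions, since matrix composition changes with growth conditions. Wash them, and only type those well above background.
2. Most importantly, treat replicate wells with dispersin B, which cuts PNAG, at 20 µg/ml for 30 minutes at 30°C.
3. Treat separate wells with 100 µg/ml proteinase K in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C. Give every reagent a matched buffer control.
4. Stain with crystal violet, subtract blanks, and compute percentage removal as 100 × (1 − treated/control). Judge it against replicate scatter and known PNAG-dependent and PNAG-independent strains.
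5. Confirm production, which carrying ica doesn't guarantee. Boil equal amounts of cells in 0.5 M EDTA for five minutes, digest the supernatant with proteinase K, and dot blot with anti-PNAG antibody.

An isolate removed by dispersin B but not the protease is PNAG-dependent, whatever periodate did. One removed by each enzyme is mixed and needs its own group. Protease sensitivity alone with a negative blot identifies the PNAG-independent group you want. With a positive blot, PNAG is present but has no demonstrated structural role. If periodate works while dispersin B and the blot are negative, suspect another carbohydrate. Leave isolates that resist everything unresolved.

Your original split might survive. Some labs find all their S. epidermidis biofilms periodate-sensitive, and no general error rate is known. Check by including parallel wells with 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5, for two hours at 37°C, and looking for blot-positive isolates that resist it yet yield to dispersin B. Then reconsider your group sizes.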